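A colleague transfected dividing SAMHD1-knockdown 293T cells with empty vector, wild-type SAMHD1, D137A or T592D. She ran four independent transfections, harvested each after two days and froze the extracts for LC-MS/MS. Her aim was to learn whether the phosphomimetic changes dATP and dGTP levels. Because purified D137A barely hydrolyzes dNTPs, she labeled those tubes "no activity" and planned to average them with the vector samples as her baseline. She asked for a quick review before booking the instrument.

The baseline needs to change. D137A damages an allosteric site but leaves the catalytic site intact, and it can still lower dNTPs when overexpressed. Averaging it with vector could pull the baseline down and hide real depletion. Abundant protein, cellular GTP or leftover endogenous subunits might support its activity, although these explanations are untested.

She should revise the work as follows.

1. Sort the variants by defect. Expect catalytic mutants near vector, D137A between vector and wild type, and T592D near wild type. Only a pilot will show how far D137A falls.

2. Repeat the transfections with the catalytic mutant D207N as the null, and confirm matched expression by immunoblot. This is the most important repair, because help with activation cannot mend a broken active site.

3. Calculate retained depletion for each nucleotide as R = (vector − mutant) / (vector − wild type). Zero means no depletion, and one means wild-type depletion. Estimate uncertainty across transfections, and compare each mutant with both vector and wild type. R is not a fraction of catalytic rate, since synthesis and consumption also shape the pool.

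4. If D137A scores above zero, reduce expression toward endogenous levels to test the role of abundance. Repeat in knockout cells to test for help from native subunits.

5. Check that D207N scores near zero, and confirm the ranking by single-nucleotide incorporation.

6. Assay any later phenotype, such as LINE-1 restriction, separately. A variant can lose restriction while still depleting dNTPs.

The evidence for this ordering is narrow and reports from other labs are mixed, so she should verify it in her own cultures. She should not assume that it extends to endogenous expression, nondividing cells or other enzymes.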